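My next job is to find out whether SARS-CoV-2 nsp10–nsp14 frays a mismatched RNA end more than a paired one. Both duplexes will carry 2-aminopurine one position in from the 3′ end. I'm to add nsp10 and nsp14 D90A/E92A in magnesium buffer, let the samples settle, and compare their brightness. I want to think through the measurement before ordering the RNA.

The standard move is to call the mutant dead and read all extra brightness as fraying. But excision also unstacks 2-aminopurine, so an endpoint could confuse cutting with opening. In one preparation at least, this mutant plus nsp10 gives a lag followed by a slow climb, with little or nothing from either protein alone. Other labs get no detectable activity by FRET or gel, so I have to find out how ours behaves.

1. I'll obtain separately purified subunits, since a copurified complex won't let me test them individually.

2. I'll start with 10 µM duplex, 0.1 µM nsp14 and 1 µM nsp10 in 25 mM HEPES pH 7.5, 2 mM MgCl2, 1 mM TCEP, 10 mM KCl and 50 mM NaCl. The proteins get 5 minutes together on ice first.

3. For each duplex, I'll run no enzyme, mutant only, nsp10 only, mutant with nsp10, and wild type with nsp10. This comparison matters most.

4. I'll record continuously at 30°C, with excitation at 310 nm and emission at 380 nm, long after wild type flattens. The blank must stay level.

5. If one protein climbs about as much as the mutant pair, I'll repurify it, since ordinary RNase needs no partner.

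6. If only the pair climbs, I'll note an nsp10-dependent signal. Traces of wild type could produce that too, so I'll repeat with fresh protein from equipment with no wild-type history before attributing it to the mutant.

7. I'll repeat at the protein concentrations needed for fraying measurements and examine the RNA on a denaturing gel. That can reveal shortening, though it can't say which enzyme did it.

8. If there is no climb, I'll dilute wild type to find the smallest activity I could have detected.

I'll compare fraying only under conditions where both duplexes stay full length and neither trace keeps rising relative to its blank.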